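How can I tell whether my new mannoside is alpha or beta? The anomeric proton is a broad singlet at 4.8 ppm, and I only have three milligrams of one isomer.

Measure the anomeric one-bond carbon-proton coupling with an HSQC run without carbon decoupling. About 170 Hz means alpha and about 160 Hz means beta. Your broad singlet can't settle it, because both mannosides have small H1/H2 couplings and 4.8 ppm fits either.

Three milligrams is plenty, usually taking under an hour, and you get it all back. Read the splitting along the proton dimension, with an acquisition time of at least 0.2 seconds. In D2O, warm to about 40 °C to move the water peak off your signal.

If the value falls near 165 Hz, run a selective NOESY or ROESY from H1. Clear contacts to H3 and H5 indicate beta, whereas both anomers show one to H2.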